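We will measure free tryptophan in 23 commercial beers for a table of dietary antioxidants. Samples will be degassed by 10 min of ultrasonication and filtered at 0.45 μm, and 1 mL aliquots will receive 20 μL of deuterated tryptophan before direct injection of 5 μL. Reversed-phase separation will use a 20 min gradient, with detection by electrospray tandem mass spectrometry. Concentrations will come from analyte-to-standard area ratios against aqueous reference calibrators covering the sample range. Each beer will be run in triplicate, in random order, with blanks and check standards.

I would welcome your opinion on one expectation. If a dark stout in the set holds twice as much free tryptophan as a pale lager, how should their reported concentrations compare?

Let's imagine that the stout-to-lager ratio comes out wrong although the blanks and check standards pass. Aqueous checks contain no beer, so we would look for something the matrix does to tryptophan without doing it equally to the labelled standard.

Ion suppression is the obvious candidate, and the stout may well cause more of it. But both forms of tryptophan enter the source almost together, so if we halve one signal we halve the other, and the ratio survives. Deuteration can make the standard elute slightly earlier, which leaves a small opening for unequal suppression. To erase a twofold difference, suppression would have to change about twofold between largely overlapping peaks. With a 20 min gradient and a 5 μL injection, a residual bias of roughly a few percent is much more plausible. Overlaying the two traces in the stout would show how closely they coincide.

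Working further back, we reach degassing and filtration, which precede the spike and so go uncorrected. Here we would need to lose about half the stout's free tryptophan while sparing the lager's. Tryptophan is small and soluble at beer concentrations, passes readily through a 0.45 μm filter, and should suffer little from ten minutes of ordinary ultrasonic degassing. A selective loss that large is not credible.

Neither route is likely to spoil this comparison. We should expect the stout's reported concentration to be about twice the lager's, even if their raw peak areas are not in that proportion, and the aqueous calibration with deuterated standard is suitable as planned.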